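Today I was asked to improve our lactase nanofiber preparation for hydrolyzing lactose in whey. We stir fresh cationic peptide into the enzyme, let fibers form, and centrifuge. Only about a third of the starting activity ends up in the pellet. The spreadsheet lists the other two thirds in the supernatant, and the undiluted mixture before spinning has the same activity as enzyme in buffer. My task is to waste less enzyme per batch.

I should first titrate lactase against a fixed amount of peptide, because this looks like incomplete capture. I will keep the existing mixing procedure and try the current dose, then a half, a quarter and an eighth of it.

A weak pellet can also arise when peptide monomers inhibit an enzyme during assembly. If that were happening, activity would be missing from the whole mixture, and I would make the fibers separately and remove leftover monomer before loading. Here the mixture is fully active, and pellet plus supernatant account for everything added. The peptide is doing no harm, so I can continue assembling it with the lactase present.

For each dose, I will assay both fractions and calculate recovery as total pellet activity divided by total activity in a matched free-enzyme control. If recovery rises as the dose falls, we have probably been exceeding the fibers' capacity. If it stays low, I will check that the spin collects the fibers and that our pH leaves the enzyme negatively charged. I will then choose the highest dose that gives good capture and survives washing.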